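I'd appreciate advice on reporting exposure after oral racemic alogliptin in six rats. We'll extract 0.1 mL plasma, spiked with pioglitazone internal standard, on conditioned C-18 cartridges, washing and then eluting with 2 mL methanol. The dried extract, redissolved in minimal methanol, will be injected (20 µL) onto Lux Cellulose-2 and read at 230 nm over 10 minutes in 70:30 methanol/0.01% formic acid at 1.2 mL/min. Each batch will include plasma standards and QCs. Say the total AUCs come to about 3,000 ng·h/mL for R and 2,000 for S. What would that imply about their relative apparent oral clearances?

Apparent oral clearance is dose divided by AUC. The racemate supplies equal doses of each enantiomer, so the clearance ratio is the inverse of the AUC ratio, provided both are measured accurately.

Plasma components absorbing at 230 nm could survive extraction and co-elute. Interference under pioglitazone would scale both enantiomers alike in each sample and largely cancel, whereas interference under one alogliptin peak would not. To create your difference, though, it would have to supply a third of the R area, or about 40 ng/mL sustained for 24 hours. Your plasma standards share the extraction and much of the background, so that should show as a raised intercept or poor low-end accuracy. An interferent that large and confined to the study rats is unlikely, and a predose chromatogram would check for it. Unequal recovery is also unlikely, since C-18 is achiral and each enantiomer is calibrated through the same extraction.

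Your AUCs would therefore imply that S has about 1.5 times the apparent oral clearance of R. Calculate each using half the racemic dose, as free base, and summarize the paired ratios across the six rats. Report them as CL/F, because oral data alone cannot separate higher systemic clearance of S from lower bioavailability.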